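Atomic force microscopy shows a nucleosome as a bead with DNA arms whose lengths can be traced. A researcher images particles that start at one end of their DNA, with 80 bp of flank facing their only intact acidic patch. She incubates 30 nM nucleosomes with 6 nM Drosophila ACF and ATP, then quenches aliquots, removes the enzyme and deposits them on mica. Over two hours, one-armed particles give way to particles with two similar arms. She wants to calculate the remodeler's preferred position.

Most people would average the arm lengths in the last images. That gives the destination only if travel has finished, so consider how the images arise.

Let L be the flank length and x the distance moved. The arms measure x and L − x, so, until the octamer reaches the far end, the shorter arm is

s = min(x, L − x).

ISWI moves the octamer toward its intact patch. Thus s should climb to 40 bp and then return toward zero. Equal arms appear whether the particle stops at the center or merely passes through.

Next consider speed. ACF binds as a dimer, so with enzyme concentration E and nucleosome concentration N, the fraction carrying a pair obeys

f ≤ E/(2N) = 6/60 = 0.1.

The population advances at roughly f times the speed of an engaged particle. That speed should itself drop as the DNA ahead shortens. Together these effects stretch the peak in s into an apparent plateau, with the decline taking overnight to days. The remedy is to increase both time and f.

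1. Deposit samples at 0, 1, 4, 16 and 60 minutes, and at 4, 17, 48 and 90 hours.
2. Run 100 nM ACF simultaneously, including 15- and 30-second samples.
3. Image symmetric wild-type particles and a no-ATP mixture over the same period.
4. Count centered particles, end particles and bare DNA as fractions of all molecules. Keep bare DNA in the count, because sliding off an end may destabilize nucleosomes.
5. Require late distributions several-fold apart in time to coincide and resemble the high-enzyme distribution. Probe stalls with ATP or enzyme in separate aliquots. If change continues, give only its direction.
6. Locate octamers by histone-DNA cross-linking, since unlabeled ends look alike.

The timescale is a rough guide from qualitative gels, so confirm it in your first imaging series.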